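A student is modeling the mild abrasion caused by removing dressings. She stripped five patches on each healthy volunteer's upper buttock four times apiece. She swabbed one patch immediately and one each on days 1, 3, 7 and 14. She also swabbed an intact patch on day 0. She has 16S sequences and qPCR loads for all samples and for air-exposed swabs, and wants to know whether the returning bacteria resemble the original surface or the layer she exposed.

**1. Can the freshly stripped patch serve as her deeper baseline?**

Yes. A fresh wound makes a poor baseline when stripping has removed the layers that hold the bacteria. On the upper buttock, bacterial DNA becomes undetectable at about 15 strips, so a swab there probably fails or mostly reflects contaminants. Later samples then look falsely distant from baseline, and a separate reference at about 10 strips is needed. She used only four strips, which is well within the populated layers. Her immediate swab samples exactly the layer she is asking about, and she can use it as usual.

**2. How should she analyze the samples?**

She should first make the routine check that each baseline has a 16S load above the air-exposed blanks, since even good skin swabs yield little DNA. If she used pre-amplification, she should confirm that it did not distort composition. Next, she should calculate two weighted UniFrac distances for every follow-up, one to that volunteer's intact baseline and one to the same volunteer's four-strip baseline. Comparisons stay within a person because people differ more than depths do. Finally, she should plot both distances against time and report both curves. A falling distance means that the community is becoming more like that baseline.

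**3. What can she conclude if day 14 still differs from the surface?**

She should read the second curve before calling this poor recovery. The community may be approaching the deeper composition, and a return to the surface composition may take more than two weeks. Resemblance to the deeper layer would not prove that it holds the true residents. Evidence for this pattern is thin and results vary among laboratories, so she should check whether it appears in each volunteer. In a repeat experiment, intact patches swabbed at each visit would show how much change is natural drift.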